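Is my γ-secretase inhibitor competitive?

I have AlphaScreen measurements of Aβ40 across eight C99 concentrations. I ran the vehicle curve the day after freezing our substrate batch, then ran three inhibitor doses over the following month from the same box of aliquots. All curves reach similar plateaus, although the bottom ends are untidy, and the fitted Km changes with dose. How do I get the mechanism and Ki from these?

You cannot assign either yet, because inhibitor dose changed together with substrate age. C99 held at −80°C, especially beyond a week, can give erratic low-substrate readings while the plateau survives. A shifted Km with unchanged Vmax could therefore come from storage. Bead bridging by aggregates is the suspected cause, though the evidence is qualitative and the error has no known size or direction.

1. Make fresh C99 and use it as soon as it is neutralized and quantified, running vehicle and every dose side by side. This matters most.
2. Read without delay, including a dilution series of actual reactions with little product. Match the C99 in the standards. Concentration times dilution factor must hold steady within replicate error. Linear synthetic standards cannot establish this.
3. Fit validated curves globally, comparing competitive, noncompetitive and mixed models.

For competitive inhibition, v = Vmax[S]/(Km(1 + [I]/Ki) + [S]), provided binding does not appreciably deplete the inhibitor. Take Ki from that equation only if the new curves support it.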